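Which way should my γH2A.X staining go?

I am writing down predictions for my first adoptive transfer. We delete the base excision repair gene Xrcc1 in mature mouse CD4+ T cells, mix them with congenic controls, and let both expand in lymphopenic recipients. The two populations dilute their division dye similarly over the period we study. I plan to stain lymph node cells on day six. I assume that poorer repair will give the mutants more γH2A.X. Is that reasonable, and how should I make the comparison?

Best answer: Yes, predict more γH2A.X in the mutants.

The thing to ask is whether the missing protein makes strand breaks or helps close them. Your reasoning would fail for Apex1, which cuts the backbone at abasic sites. Normal proliferating T cells are already bright for γH2A.X, and Apex1 knockouts can fall below them while accumulating lesions and dying, plausibly because they make fewer incisions and cycle poorly. Reports on that reversal are mixed, so anyone deleting Apex1 should check it against activated controls and a direct lesion assay.

You are deleting Xrcc1, which organizes repair after the cut. Incision continues, the resulting breaks linger, and your cells are still replicating through them. The ordinary comparison is appropriate:

1. Label both populations with division dye and transfer equal numbers. Save some of the mixture to confirm the input ratio and the loss of XRCC1 protein.
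2. Include naive and activated wild-type cells in the staining run. Set the detector so that there is room above the activated cells.
3. On day six, stain for viability, CD4 and the congenic markers. Then fix, permeabilize and stain for γH2A.X, cleaved caspase-3 and DNA content, keeping both genotypes in one tube.
4. Gate on live single cells. Record the caspase-positive fraction and exclude it from the intensity comparison, because apoptotic DNA fragmentation can produce intense staining.
5. For each recipient, divide the mutant median intensity by the control median intensity. Test the log ratios against zero, with mice as your replicates.
6. Repeat the calculation within matched division and DNA-content gates to confirm that cell cycle distribution does not account for the difference.

Use intensity as the main endpoint, since the percentage of positive controls may already be near its ceiling. If the ratio is consistently above one, you can read it in the usual way, as evidence of persistent breaks and associated replication stress.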